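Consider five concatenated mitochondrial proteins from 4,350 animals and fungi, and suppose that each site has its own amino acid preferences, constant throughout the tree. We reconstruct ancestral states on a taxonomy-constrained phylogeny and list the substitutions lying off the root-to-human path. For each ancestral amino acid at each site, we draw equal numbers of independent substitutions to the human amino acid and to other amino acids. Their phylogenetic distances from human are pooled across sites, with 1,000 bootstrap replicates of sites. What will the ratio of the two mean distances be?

The calculation turns on whether a substitution's destination carries information about its position in the tree. With constant preferences and a common mutation process, a given ancestral residue at a given site has the same probabilities of changing to each alternative wherever it occurs. Substitutions to the human residue and to other residues therefore sample the same distribution of locations.

Tree shape and pooling might seem able to create clustering, since some clades are densely sampled and some ancestral residues occur only near humans. However, both classes inherit these features equally. Each combination of site and ancestral residue contributes the same number of events to both means, so pooling cannot weight them differently, and random subsampling adds only noise. Excluding the root-to-human path removes the changes that actually produced the human residue, which would otherwise bias the comparison.

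Reconstruction is a less exact matter. An incorrect grouping can turn one inherited change into apparent parallel changes near humans, and long branches can hide intermediate residues. To shift the pooled mean substantially, such errors would have to affect a sizeable share of events and consistently favour one class. With 4,350 taxa breaking up most branches, a small residual bias is more likely.

The ratio should therefore be approximately 1, with the bootstrap interval expected to include or lie very near that value. Constant site-specific preferences can make substitutions to the human amino acid frequent, but they do not concentrate them near humans.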